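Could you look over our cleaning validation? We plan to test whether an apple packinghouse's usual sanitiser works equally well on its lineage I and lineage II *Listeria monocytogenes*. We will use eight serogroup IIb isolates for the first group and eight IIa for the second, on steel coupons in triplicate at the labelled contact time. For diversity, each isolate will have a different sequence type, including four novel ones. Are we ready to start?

Look at how isolates get into your groups. Membership hangs on a marker, and some candidates lie outside the range in which its meaning was established. When another population shares a marker, its behaviour is attributed to the one you meant to study. Immunologists sorting dendritic cells from FLT3L marrow cultures also collect precursors with the same surface proteins, and so credit dendritic cells with the precursors' appetite for antigen.

Your IIb group could likewise be a mixture reported as lineage I. If the extra members respond differently to the sanitiser, they could create a lineage difference or mask one. I can't say which, and triplicates won't reveal it.

The likely intruder is lineage III, which can be common in packinghouses and can type as IIb because some strains carry ORF2819. Settle the four novel types before preparing coupons. Any that shares six of seven MLST alleles with a member of an established clonal complex normally shares its lineage. Put the others on a neighbor-joining tree, preferably from core-genome MLST allele differences, alongside references from all four lineages. Assign groups by clear clustering, and replace or separately analyse any isolate that falls in lineage III.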